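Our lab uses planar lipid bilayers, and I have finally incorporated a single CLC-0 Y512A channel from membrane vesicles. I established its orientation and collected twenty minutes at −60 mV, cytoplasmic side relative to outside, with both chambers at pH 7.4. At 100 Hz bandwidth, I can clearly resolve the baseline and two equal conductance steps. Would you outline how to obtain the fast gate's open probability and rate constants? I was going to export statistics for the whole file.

Whole-file statistics would mix two gates. Y512A continues to close its slow gate frequently, and you should expect that in a bilayer too. Those closures add zero-current time, lowering the apparent open probability and opening rate while leaving the closing rate almost untouched. Skipping conspicuous pauses is insufficient, since some last less than 200 ms and overlap the tail of the roughly 10 ms fast closures.

First, filter a duplicate to about 5 Hz so that you can see the slow gating. Use the 100 Hz version to assign zero, one or two open pores.

Second, graph the number of zero-current events exceeding each duration, with counts on a logarithmic scale. Fit the initial linear part to get the time constant τ₀. Slow closures appear as an excess at longer times.

Third, and most importantly, exclude every zero-current event longer than 5τ₀. Take out its full duration and the transitions into and out of it. Expect a threshold near 50 ms, but use your own τ₀, because the evidence behind these timings is limited and your conditions may shift them.

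Fourth, total the surviving time Tᵢ at each level and the transitions Nᵢⱼ from level i to j:

- The open probability is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
- The per-pore opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁).
- The per-pore closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁).

Apply a missed-event correction if dwells come close to your system's dead time.

Finally, test the outcome. Occupancies should follow (1−Po)², 2Po(1−Po) and Po², and τ₀ should be near 1/(2α). The ratio N₁₂/T₁ ignores zero-current time, so a value above α points to residual inactivation. Try thresholds between 4τ₀ and 10τ₀, and report their effect and the fraction of time removed.

Slow closures as short as fast ones will remain. If the tests fail, fit a scheme containing inactivated states. For future preparations, C212S is a much cleaner background.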